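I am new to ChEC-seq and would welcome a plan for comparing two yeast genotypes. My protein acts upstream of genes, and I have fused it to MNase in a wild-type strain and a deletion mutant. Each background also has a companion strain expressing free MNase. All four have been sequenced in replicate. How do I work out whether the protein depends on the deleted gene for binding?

Your most important decision is the denominator. It is tempting to divide each fusion by its matched free MNase, but the mutation can affect the promoter driving that enzyme and the chromatin it cuts. Scaling for depth does not reliably remove this. Should the control alone rise twofold, fully retained binding will appear to drop by half.

Begin by comparing fusion and free-MNase abundance across genotypes on a western blot, and superimpose the scaled control tracks. If everything matches, the usual division is reasonable. If either check shows a difference, use each gene's transcription end site (TES) instead. It is nucleosome-depleted and has seen exactly the same enzyme dose as the upstream region. This requires that your protein does not bind gene ends and that the mutation does not selectively change their accessibility.

1. Obtain U by adding up signal in the 500 bp before each transcription start site, following the gene's orientation.
2. Obtain T from the 500 bp centered on that gene's TES in the same library.
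3. Express both as counts per million and average replicates that agree.
4. Set a minimum T at the point where replicate ratios become unstable.
5. Calculate E = log2(U/T) for all four strains, and D = E(mutant) − E(wild type) for the fusion.
6. Compare E between genotypes over gene sets chosen beforehand, for example by Wilcoxon rank-sum test.
7. Repeat without TES windows that overlap a neighbor's bound upstream region.

Keep free-MNase E in its own panel as a negative control. You want it low and alike in both genotypes, with the wild-type fusion clearly higher. If it shifts as much as the fusion, do not credit binding.

The score reflects relative enrichment and may miss subtle losses, while reduced signal from a scarcer fusion stays ambiguous. Evidence for this approach is limited, so check central conclusions by ChIP.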